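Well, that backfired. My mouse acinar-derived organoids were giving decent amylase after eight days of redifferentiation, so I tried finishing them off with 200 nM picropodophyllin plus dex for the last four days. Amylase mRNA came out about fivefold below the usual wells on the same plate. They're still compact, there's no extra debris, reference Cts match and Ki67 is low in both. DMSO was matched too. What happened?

My best bet is timing. Dex and the IGF1R inhibitor picropodophyllin (PPP) help start redifferentiation in these organoids, but either can blunt the rise in amylase when given late. Ki67 and Krt19 can stay low regardless, so the cultures still look successful. Your matching reference Cts, morphology and Ki67 argue against substantial death or renewed growth. The mechanism isn't settled, and this comparison can't separate the two drugs.

1. Late dex may have held back maturation, lowering Cpa1 as well as amylase. Check whether your base cocktail already contains it.
2. PPP may have reduced amylase transcription, which insulin/IGF signaling supports, while leaving acinar identity intact. Ptf1a and Cpa1 would then hold fairly steady. Keep your usual insulin supply.
3. The cells may have slipped toward a ductal state, which needn't involve proliferation. Ptf1a, Bhlha15 and Cpa1 would fall together, with Sox9 and Krt19 rising. Return to your usual medium and allow several days for recovery.
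4. PPP may be acting off target, since it also disrupts microtubules. Quiet cells could tolerate this without shedding debris. Compare linsitinib at 0.5 to 1 µM, remembering that it also blocks the insulin receptor.

Start by running those markers on the cDNA you already have. Then try 10 µM dex plus 200 nM PPP on days 0 to 4 only, changing completely to medium lacking both for days 4 to 8. Alongside it, compare vehicle, dex alone, 200 nM PPP alone and both over the final four days, with about three wells each, matched DMSO and one harvest day. If you have spare wells, add 50 nM PPP and a three-day washout with its own age-matched control.

If either drug alone reproduces the drop, you have a culprit. For PPP, lower phospho-AKT a few hours after dosing, plus similar amylase loss with linsitinib, would support the signaling explanation.

For routine cultures, I'd go back to your eight-day protocol, adding the early pulse if it wins on amylase and Cpa1 across your own mice. The best pulse length is uncertain, so treat four days as a starting point. Check amylase protein or stimulated secretion before adopting it, since amylase mRNA alone is a shaky measure of maturity.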